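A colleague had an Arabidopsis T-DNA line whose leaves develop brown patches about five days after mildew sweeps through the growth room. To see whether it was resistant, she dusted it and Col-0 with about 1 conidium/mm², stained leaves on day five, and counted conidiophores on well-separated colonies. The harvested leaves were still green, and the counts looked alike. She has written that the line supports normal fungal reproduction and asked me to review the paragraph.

Matching counts can arise when both sets of colonies have spent their whole lives on living tissue. Mildew loses its food supply as the leaf dies, but light inoculation can delay and weaken that necrosis. Her leaves were harvested before any lesions formed, so the result may be a false negative.

I would ask her to inoculate three-week-old plants of both genotypes together at about 100 conidia/mm², checking deposition on agar-coated coverslips. She should harvest about three days after lesions appear. Day seven is the starting point, or day eight if a pilot confirms onset on day five.

She should stain at least ten leaves per genotype, from separate plants, with trypan blue and count mature conidiophores in five random 0.16 mm² fields per leaf, including dead or empty fields. Colonies will have merged, so each leaf's total is divided by 0.8 mm². Plants are the replicates, and the inoculation needs an independent repeat.

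Her sparse assay should run alongside. Normal early growth with reduced late sporulation would suggest late-acting resistance, without proving that necrosis causes it.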